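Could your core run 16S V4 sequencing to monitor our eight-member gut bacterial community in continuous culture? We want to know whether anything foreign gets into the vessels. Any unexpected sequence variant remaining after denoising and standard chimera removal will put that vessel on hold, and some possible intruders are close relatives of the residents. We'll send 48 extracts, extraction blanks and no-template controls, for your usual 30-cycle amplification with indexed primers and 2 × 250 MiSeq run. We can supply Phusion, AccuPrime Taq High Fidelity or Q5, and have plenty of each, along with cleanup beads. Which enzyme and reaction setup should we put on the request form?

With a single unexpected variant enough to stop a vessel, I'd look at what your residents' DNA can become in the tube. Miscopying produces mostly scattered substitutions, which denoising handles well, although an early error can be amplified enough to survive. That favours Q5 or Phusion over the Taq blend.

A strand can also be left unfinished, anneal to another resident's template and be completed as a hybrid. High fidelity does not prevent this. It becomes more common late in PCR, when products are abundant and compete with primers, and culture extracts can reach that stage well before cycle 30. The same eight parents will generate the same hybrids repeatedly, so the denoiser can accept them as real. Chimera removal catches many, but those differing from a parent by only a base or two can escape and look just like a close relative. Filtering harder risks deleting a true intruder, so it is better to make fewer hybrids in the first place.

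Reagent contaminants should show up in your blanks, but hybrids won't, because blanks contain no parents. Index misassignment among your vessels mostly exchanges the same residents and cannot itself create a new sequence. The nearly complete read overlap on V4 keeps sequencing errors manageable, while beads remove primers and dimers but cannot separate out a full-length chimera.

Put Q5 on the form, with about 1 ng of template per 25 microlitres, 0.5 micromolar of each primer, a generous one-minute extension and bead cleanup. Request about 20 to 22 cycles in place of the usual 30. That input supplies on the order of a million 16S copies, so it should give enough library with little time at plateau.

Include a mixture of DNA from the eight pure strains, amplified identically. If it yields only resident sequences, including their variant 16S copies, apply your hold rule as written. If extra variants survive, treat those exact sequences at comparable abundance as background, and hold vessels for anything else or for a clear rise above that level.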